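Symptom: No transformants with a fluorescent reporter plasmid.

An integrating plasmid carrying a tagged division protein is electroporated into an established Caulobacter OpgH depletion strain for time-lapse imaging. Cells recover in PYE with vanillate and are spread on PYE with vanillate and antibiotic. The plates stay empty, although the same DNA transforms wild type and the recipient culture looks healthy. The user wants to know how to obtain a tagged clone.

The usual response is to add more DNA and spread more plates, which achieves little if the recipient cannot survive the procedure in PYE. This background can grow normally in induced PYE cultures and still fail to yield derivatives there.

Likely cause: PYE is low in osmolarity, the condition in which periplasmic glucans protect the envelope. Altered OpgH expression may suffice for steady growth but fall short during transformation and selection. This mechanism is unconfirmed, and the advice rests on qualitative evidence. A parallel PYE transformation lets you check the medium's effect.

Remedy:

1. Grow the recipient at 30°C in M2G minimal medium with 0.5 mM vanillate.
2. Recover, select and restreak in M2G too, always with vanillate. Depletion is lethal in either medium.
3. Wait three to five days for colonies.
4. Verify the reporter, and recheck vanillate dependence by spot dilution.

PYE with added salt or sucrose is not a validated shortcut. The verified clone can be grown in PYE with inducer, but move it back to M2G before adding another construct.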